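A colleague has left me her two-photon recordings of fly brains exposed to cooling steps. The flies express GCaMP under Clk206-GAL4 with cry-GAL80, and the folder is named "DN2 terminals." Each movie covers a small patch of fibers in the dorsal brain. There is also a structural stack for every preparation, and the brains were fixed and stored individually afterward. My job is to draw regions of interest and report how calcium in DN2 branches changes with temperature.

A neuron can express CRY and still escape repression by cry-GAL80. With this driver, that can be true of the s-LNvs and DN1as as entire groups. GCaMP looks the same in all of them, so averaging the bright pixels could give me a neighbor's response under the DN2 name. I need to establish ownership before extracting traces.

I'll begin with a table of every cell type in the parent Clk206 pattern. I may cross one out only after seeing that it lacks GCaMP in stained brains.

Next I'll stain the stored brains for GFP, PER and PDF. Anti-GFP should reveal GCaMP in cells that were dim during recording. Position and PER will identify the labeled somata in each brain. Sorting by CRY would be unsafe, because one DN2 can contain a little.

Then I'll match the stains to the structural stacks and movies, marking the neighbors first. PDF-positive fibers climbing from the accessory medulla belong to s-LNvs, and they finish awkwardly close to the DN2 somata. From the anterior dorsal DN1a somata, I'll follow branches to the posterior lateral horn and around the calyx. Their fiber descending beside the s-LNv tract often can't be seen, so missing it proves nothing.

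What remains is provisionally DN2, and should include the midline crossing and the forward branch around the superior lateral protocerebrum. My regions go there. Pixels containing inseparable fibers get no cell identity. If DN1ps or large DN3s are labeled as well, I can't trust the shared anterior loop either.

Last, I'll ask for confirmation with an independent, narrower driver whose labeled cells I have also checked. A weak split-GAL4 may need 20xUAS-6xGFP to show where the branches really stop. If a movie contains only mixed fibers, I'll report a mixed signal and recommend recording it again with the cleaner line.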